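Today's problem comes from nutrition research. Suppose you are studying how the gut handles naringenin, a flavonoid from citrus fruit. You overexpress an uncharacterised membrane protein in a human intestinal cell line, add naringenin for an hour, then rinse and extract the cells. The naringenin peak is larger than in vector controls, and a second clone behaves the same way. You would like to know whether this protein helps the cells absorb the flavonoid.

Most of you will want to say yes. But intestinal cells attach glucuronic acid and sulfate to phenolics, and your peak counts only the molecules that remain unmodified. If conjugates make up most of the cellular stock, an exporter can deplete that stock even while the free compound rises. A second clone would simply repeat the illusion. You have to count every form, on both sides of the membrane.

Begin by comparing fed and unfed control cells by LC-MS, including their medium, since animal cells often release conjugates. Look for gains of 176.032 Da for a glucuronide and 79.957 Da for a sulfate, allowing for isomers. If metabolism is negligible, naringenin in cells and medium is all you need.

Otherwise, incubate equal numbers of control and expressing cells, with any inducer given to both. Separate cells from medium and freeze each immediately. Extract the cells in acidified methanol, and quantify parent and conjugates in both fractions against appropriate standards. Alternatively, measure before and after glucuronidase and sulfatase treatment, confirming that digestion is complete.

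Now comes the step that decides the answer. Add up the moles of all forms in the cells and call that C. Do likewise for the medium and call that M. The retained fraction is C/(C + M). Also divide C + M by the dose, because unequal losses can imitate transport.

Lower retention than controls, with more outside, supports net export. The opposite supports import. Equal retention with a shifted free-to-conjugate ratio points to metabolism or compartmentation.

The evidence for outright reversal is narrow and comes from plant cells, so let your own balance tell you whether it happens here. Check, too, whether the protein enriches with a plasma membrane marker. And remember that identifying which chemical form it carries takes a cell-free system, such as liposomes.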